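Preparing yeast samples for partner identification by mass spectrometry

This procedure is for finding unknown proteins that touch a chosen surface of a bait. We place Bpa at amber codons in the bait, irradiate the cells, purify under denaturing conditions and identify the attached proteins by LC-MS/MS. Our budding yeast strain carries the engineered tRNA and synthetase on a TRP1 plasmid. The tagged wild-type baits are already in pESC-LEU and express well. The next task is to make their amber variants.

1. Before mutagenesis, locate the leucine tRNA gene that starts 463 nucleotides upstream of the LEU2 start codon. Maps may omit it, but it is reported to greatly reduce Bpa incorporation. Less cross-linked material means that real partners could go undetected.
2. Confirm that HpaI and SfoI cut only within that gene, because a site in your bait would fragment the construct. If either cuts elsewhere, delete the gene by inverse PCR, sparing the LEU2 promoter.
3. Otherwise, digest with both enzymes, purify the backbone and religate. The blunt ends join directly, leaving the tRNA gene inactive.
4. Sequence the junction and check growth without leucine, since selection must still work.
5. Build every amber variant from this parent so that all inherit the repair.
6. Before booking instrument time, blot cultures grown with and without 0.5 mM Bpa to reveal background readthrough. Also confirm that a known contact cross-links only with both Bpa and 365 nm light.

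The evidence for interference is qualitative and limited to one vector. To gauge it here, compare one amber bait on stock and repaired backbones.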